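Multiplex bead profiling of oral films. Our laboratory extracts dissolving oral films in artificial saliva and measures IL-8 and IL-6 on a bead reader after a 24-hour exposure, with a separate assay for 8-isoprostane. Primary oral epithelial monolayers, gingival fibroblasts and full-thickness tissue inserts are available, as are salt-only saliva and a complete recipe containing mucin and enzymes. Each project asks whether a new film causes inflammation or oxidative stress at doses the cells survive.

Choose the recipe, percentage and model together from measured blank responses. A viability check is insufficient, because 5–20% salt-only saliva can increase epithelial monolayer IL-8 dose-dependently, up to around 15-fold, with normal MTT readings.

1. Start with full-thickness tissue and complete saliva if feasible. This pairing is more physiological and generally lacks a consistent IL-8 rise, although IL-6 may fall and undiluted saliva may nearly double 8-isoprostane.

2. Titrate blank saliva against every analyte, since effects differ. Complete saliva can lower IL-6 in epithelial cells yet raise it in fibroblasts. Give monolayers 1, 2.5, 5, 10 and 20% alongside medium alone. Give tissues 20–100% apically alongside buffer, and include air-exposed inserts because wetting itself alters responses.

3. Read pilot supernatants neat, 1:5 and 1:25, then set dilutions by condition. Allow for at least 15-fold more IL-8 in monolayer blanks, which could otherwise exceed the top standard.

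4. Calculate vehicle effect = blank ÷ medium or buffer control. Keep the highest percentage within a tolerance preset from control variability, because large backgrounds can imitate or hide a film's effect. If nothing qualifies, change models or extract in culture medium. Adjusting calcium or osmolality is unproven, since the cause is unknown.

5. Analyze the extract chemically if you load more film to offset a lower percentage. Recovery can drop with heavier loading and can differ between recipes.

6. Equalize total saliva across doses so that only the film varies. Calculate product effect = extract ÷ matched blank, and report absolute concentrations and the vehicle effect beside it.

7. Confirm a clear response to a known inflammatory stimulus in the chosen vehicle, because a quiet tissue is not necessarily a sensitive one. Repeat with other donors, as the sizes above rest on limited evidence. Pilot again whenever the medium or exposure time changes.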